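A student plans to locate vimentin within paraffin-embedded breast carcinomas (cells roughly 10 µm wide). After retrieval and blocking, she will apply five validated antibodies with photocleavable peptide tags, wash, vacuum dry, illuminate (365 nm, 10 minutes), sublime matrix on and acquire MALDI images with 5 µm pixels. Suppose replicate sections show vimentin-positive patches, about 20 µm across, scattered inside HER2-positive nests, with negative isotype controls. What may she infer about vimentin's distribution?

My first question is whether the patches differ from their surroundings in something besides vimentin. Lipids and salts can alter ionisation locally, and an isotype control would not cancel that, because a blank stays blank however efficiently the tissue ionises. But paraffin processing and washing remove most of these, and the remaining variation is unlikely to create discrete positive islands in replicate sections. I would expect a continuous HER2 signal across the nests to confirm this.

Could freed tags have drifted in from the stroma? They would have to travel tens of micrometres, yet they are cleaved dry and coated without solvent. Any spreading should also give halos at nest edges rather than isolated interior patches.

I also wonder whose vimentin it is. A 20 µm patch spans four pixels, or about two cells, so it is adequately sampled. However, a 5 µm pixel can straddle a tumour cell and a neighbouring macrophage, lymphocyte or capillary, all of which commonly contain vimentin.

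I think she may infer that vimentin really is distributed focally within the HER2-positive nests, in patches about one to a few cells across. Assigning it to carcinoma cells, or claiming epithelial–mesenchymal transition, would require cell-resolved co-staining with cytokeratin, CD45, CD68 and CD31.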